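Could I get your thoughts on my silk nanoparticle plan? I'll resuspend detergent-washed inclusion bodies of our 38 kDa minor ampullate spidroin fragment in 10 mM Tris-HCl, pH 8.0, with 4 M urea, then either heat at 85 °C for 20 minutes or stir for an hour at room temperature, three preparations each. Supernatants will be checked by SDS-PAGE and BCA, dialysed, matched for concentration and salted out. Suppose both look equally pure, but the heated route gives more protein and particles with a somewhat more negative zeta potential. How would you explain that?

I'll follow the protein from the pellet. Heat should dissolve more of it, which explains the yield, but it also turns urea into cyanate. In 4 M urea at 85 °C for 20 minutes, I'd roughly expect millimolar to tens of millimolar cyanate, far more than in fresh urea at room temperature. The 10 mM Tris would scavenge only some, leaving the rest to carbamylate lysines and the N-terminus.

Each addition removes a positive charge and adds 43 Da, which SDS-PAGE and BCA would miss. Dialysis removes the cyanate but leaves the modification. Spidroins carry few charges, so losing even one or two per chain could shift the zeta potential.

Could heat instead release nucleic acid that follows the protein into the particles? A protein gel would miss that too, but washing reduces it, and A260/A280 would reveal substantial carryover.

My likeliest explanation is therefore better solubilisation plus carbamylation, so the two routes probably yield chemically different proteins. I'd compare intact masses for a +43 Da ladder before crediting better folding or assembly. I'd also treat protein at room temperature with preheated, cooled urea, where a similar shift would implicate cyanate. For unmodified silk, I'd use fresh urea without heating.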